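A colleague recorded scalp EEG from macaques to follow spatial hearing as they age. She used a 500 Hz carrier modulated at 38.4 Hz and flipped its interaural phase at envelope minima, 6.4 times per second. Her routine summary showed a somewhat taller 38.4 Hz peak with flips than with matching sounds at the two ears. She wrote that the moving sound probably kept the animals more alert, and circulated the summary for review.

These spectra arise from two overlapping responses, one following the envelope and one repeating with each flip. The second is not a sine wave, so it contributes at multiples of 6.4 Hz, including 38.4 Hz. A taller peak therefore need not reflect alertness. In humans, regular flips at similar settings tend to raise it modestly, although isolated ones can depress it.

She should average complex spectra over five-second epochs, which contain 32 flips, and plot the harmonic series for each condition. The useful comparison is between flip-related peaks at 32 and 44.8 Hz and the gain at 38.4 Hz. If they are of similar size, she should estimate envelope coding from control trials and assess quality from nonharmonic bins and artifact counts. Unknown phase rules out simple subtraction.

The most useful change is to modulate at 76.8 Hz, where the harmonics should have largely died away, and interleave controls with equal jumps made identically in both ears. That makes the envelope peak a safer check across conditions. Overlap remains an unproven cause even in humans, so she should verify both rates in her animals.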